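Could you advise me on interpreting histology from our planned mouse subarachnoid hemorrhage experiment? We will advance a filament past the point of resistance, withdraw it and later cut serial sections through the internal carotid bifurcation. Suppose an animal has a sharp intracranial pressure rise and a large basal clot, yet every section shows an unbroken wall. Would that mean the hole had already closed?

No, it would show only that you found no breach in the piece you cut. The filament can puncture the intracranial internal carotid before it reaches the bifurcation, whatever resistance you felt. This happens in live mice, though how often is unknown.

Plan to save the entire intracranial artery, starting at the carotid canal and including the first portions of the middle and anterior cerebral arteries. Section from the canal end, and inspect the skull-base stump if no breach appears. Recovery isn't guaranteed, so classify such an animal as having a confirmed hemorrhage with an unlocated tear.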